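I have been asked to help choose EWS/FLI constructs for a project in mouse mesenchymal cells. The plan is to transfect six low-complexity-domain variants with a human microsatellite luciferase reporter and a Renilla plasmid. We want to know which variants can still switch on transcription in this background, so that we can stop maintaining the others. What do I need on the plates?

I need a second reporter before I throw anything away. In human HEK293-EBNA cells, the DAF mutant barely activates an isolated repeat yet performs like wild type on the NR0B1 promoter. I cannot assume that mouse cells or these variants do the same, but neither can I assume that one reporter speaks for both.

I will pair the isolated repeat with roughly 1.6 kb of the human promoter it comes from, start site included, in a promoterless firefly vector. Each gets a repeat-deleted partner, and I will attribute induction to the microsatellite only where deletion lowers it.

All six variants will run against wild type, empty vector and an EWS-domain deletion, with a blot to confirm similar expression. I will normalize firefly to Renilla and then to empty vector, keeping the two reporters apart. The spread of the domain-deletion replicates seems a reasonable boundary for inactivity.

I also must not oversell a bright native signal, given that DAF is only partly active in A673 sarcoma cells. Any variant above my boundary on either reporter stays in the project as a candidate.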